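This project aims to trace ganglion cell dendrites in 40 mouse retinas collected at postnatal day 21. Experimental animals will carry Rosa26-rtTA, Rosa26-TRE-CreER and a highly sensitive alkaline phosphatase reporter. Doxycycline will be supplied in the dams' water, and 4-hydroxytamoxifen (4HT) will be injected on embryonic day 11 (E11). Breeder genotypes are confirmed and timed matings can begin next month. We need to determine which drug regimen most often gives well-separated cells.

**Fixed schedule.** We will check plugs daily and start doxycycline at E3, within the E2–E4 window. This is the most consequential choice in the plan. An unused Tet promoter can become uninducible during development, probably by epigenetic silencing. Beginning a few days before the injection, or relying on promoter leak, could leave every dose group blank, because 4HT acts only on CreER that has been made. Exposure from conception permits some recombination without 4HT and so weakens control of timing.

**Concentration.** Dams will receive 1 mg/mL through E12. This is a reasonable pilot value and has not been optimized.

**Titration and controls.** Each experimental dam will receive one intraperitoneal injection at a low, middle or high 4HT dose, with doxycycline unchanged. Doxycycline-only litters will measure background. Litters given doxycycline from conception plus 4HT will serve as positive controls.

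**Outcome.** We will classify retinas of the correct genotype as blank, sparse (1–50 cells) or denser, and select the regimen with the highest traceable fraction. We will also map labeled cells. A patch will not be counted as one recombination event, since it may reflect an early clone that stayed inducible.

**Sample size.** We will collect at least 40/p retinas across several litters, where p is the pilot's usable fraction. If p is 0.5, that means 80. We will allow for about a third being blank even under a good regimen.

**Decision rules.** If a group is blank, we will verify plug dates and doxycycline start dates before increasing 4HT. If doxycycline-only retinas are labeled, we will reduce the concentration or move the start to E4.

**Limits.** The window rests on limited retinal evidence, and silencing is inferred, so our pilot must confirm the schedule. A new reporter will require recalibration. A different locus or tissue will first require a comparison of early and late starts.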